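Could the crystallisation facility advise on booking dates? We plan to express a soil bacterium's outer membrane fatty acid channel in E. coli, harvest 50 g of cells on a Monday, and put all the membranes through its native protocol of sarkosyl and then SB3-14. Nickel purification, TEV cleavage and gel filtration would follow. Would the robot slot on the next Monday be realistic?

That date depends on a borrowed pretreatment working first time on your entire batch. Preliminary washes can leave a target unextractable in a new host, and you'd have no untreated material to return to. If sarkosyl does this to your channel, you'll miss the slot and may wrongly blame folding.

A porin expressed in E. coli can behave this way, dissolving from total membranes but not after sarkosyl, despite a successful native protocol. It's one unexplained case, so for your channel it is only a possibility.

Please allow a pilot week before booking. Freeze most of the membranes, and extract small portions with and without sarkosyl in 1% SB3-14 or 5% Elugent. Blot all fractions at equivalent loading, and extract directly if that recovers more. Confirm cleavage too, because SB3-14 can inactivate TEV protease. Book once one route passes both tests.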